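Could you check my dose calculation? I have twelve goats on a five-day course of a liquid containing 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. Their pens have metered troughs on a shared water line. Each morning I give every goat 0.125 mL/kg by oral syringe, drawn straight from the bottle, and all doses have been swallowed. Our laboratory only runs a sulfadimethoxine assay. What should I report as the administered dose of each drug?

Most people would multiply the volume given by each labelled concentration, and that is right for your goats.

The label becomes unreliable when a product is made into a concentrated stock in water and sent through a dosing pump and pipes. The less soluble ingredient can be left behind, so each drug then needs measuring where the animals drink. Your product goes from bottle to syringe to mouth, and the water line plays no part in delivering it.

Follow the label's storage and mixing directions, use current body weights, and keep noting any spillage. Then calculate dose (mg/kg) as volume (mL/kg) times concentration (mg/mL). Sulfadimethoxine comes to 0.125 × 200 = 25 mg/kg daily, and trimethoprim to 0.125 × 40 = 5 mg/kg daily. Report both as administered doses based on labelled content. You need no trough samples or additional assay for that.

Absorption is a separate question. Oral trimethoprim can reach the blood poorly in ruminating animals, so check plasma if you later want to credit it with an effect.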